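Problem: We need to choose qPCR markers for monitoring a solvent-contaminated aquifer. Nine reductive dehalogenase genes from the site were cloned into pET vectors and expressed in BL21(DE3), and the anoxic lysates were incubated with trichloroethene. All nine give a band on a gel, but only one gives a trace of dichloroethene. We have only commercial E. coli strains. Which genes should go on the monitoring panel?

Remedy: Exclude none yet. T7 expression in BL21(DE3) can yield so little activity that real substrates are missed. Move the genes under trc in DH5α, which can be severalfold better even with native B12 uptake. Add the uptake genes btuCEDFB on high-copy pRSFDuet. Although DH5α lacks T7 polymerase, this T7 plasmid can roughly double cobalamin loading and activity. Evidence for the host ranking is narrow, so first compare both hosts with identical plasmids and a known dehalogenase, scoring product per amount of cells. Then rescreen in the better host and choose your markers.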